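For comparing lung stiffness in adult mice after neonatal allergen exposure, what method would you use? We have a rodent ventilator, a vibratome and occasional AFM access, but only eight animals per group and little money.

I'd use the ventilator for pressure-volume curves, which sample the whole lung at almost no cost. Ventilate deeply anesthetized, tracheostomized mice at 10 mL/kg, 150 breaths/min and 3 cmH2O PEEP. Recruit twice to 30 cmH2O, then average three quasi-static curves, adding tissue elastance if you have forced oscillation.

If your system allows, finish with oxygen degassing, which is terminal, and a full-range curve to 40 cmH2O. I'd make its deflation slope the primary outcome, since routine loops and oscillation can look normal in allergic lungs despite a large full-range deficit. Pilot it first, because that deficit may reflect fluid rather than stiffer tissue and may not last into adulthood. Balance the sexes and report compliance both raw and relative to lung volume, since neonatal exposure can affect growth and smaller lungs look stiffer.

Afterward, fix one lung for picrosirius red and freeze the other unfixed. AFM is worthwhile if you suspect stiffening confined to airway walls, while fresh vibratome slices better suit questions about contractility.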